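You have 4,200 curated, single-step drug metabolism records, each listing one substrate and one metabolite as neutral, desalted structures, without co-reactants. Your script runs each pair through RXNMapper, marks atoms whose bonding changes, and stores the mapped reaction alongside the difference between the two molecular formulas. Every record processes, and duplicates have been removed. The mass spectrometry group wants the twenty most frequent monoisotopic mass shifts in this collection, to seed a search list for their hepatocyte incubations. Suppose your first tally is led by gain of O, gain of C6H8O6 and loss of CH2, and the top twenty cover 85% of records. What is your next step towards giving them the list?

Think about what the mass spectrometry group will do with your numbers. They will add each shift to a parent's mass and look for an ion there. The instrument measures mass over charge, so what matters is the net change in elemental composition, wherever in the molecule it occurred.

That settles the most tempting worry. RXNMapper can misassign atoms when co-reactants are missing, since a glucuronyl group seems to arrive from nowhere. But your formula differences come straight from the two structures, and a wrong mapping cannot alter them. Auditing the maps would not improve this list.

Could different chemistry give the same signal? Hydroxylation, N-oxidation and sulfoxidation all add one oxygen, but they also give the same mass shift, so pooling them is correct. Neutral structures are suitable too, because the proton or adduct cancels when parent and metabolite are compared as the same ion type. Desalting has removed counterions, and removing duplicates has prevented simple double counting.

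Now look at the tally itself. Oxidation, glucuronidation and demethylation are just what we would expect to lead a drug metabolism collection. If substrates and products had been systematically swapped, we would see the opposite signs. The uncovered 15% is unsurprising, because cleavages often lose fragments peculiar to one drug. Hepatocytes will also perform successive reactions, but that limits the list's reach without making it a wrong answer to their request.

Your next step is therefore to convert the twenty formula differences into signed monoisotopic masses and send the table, with formulas and counts, noting that it describes single steps and covers 85% of the records. As one check on the arithmetic, confirm that the leaders come out at about +15.9949, +176.0321 and −14.0157 Da, which would expose any accidental use of average atomic weights. I am confident that this gives the group the ranking they asked for, though the frequencies in their own incubations will depend on the drugs they test.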